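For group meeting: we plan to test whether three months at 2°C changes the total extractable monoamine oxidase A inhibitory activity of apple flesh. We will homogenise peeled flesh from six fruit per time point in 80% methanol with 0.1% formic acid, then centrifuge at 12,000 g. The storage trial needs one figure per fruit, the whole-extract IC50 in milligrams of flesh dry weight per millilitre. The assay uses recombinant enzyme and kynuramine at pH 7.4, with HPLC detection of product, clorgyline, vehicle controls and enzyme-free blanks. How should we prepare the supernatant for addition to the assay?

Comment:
We need a preparation that keeps the whole extract while letting the enzyme see the same conditions for fresh and stored fruit. Adding supernatant directly would bring methanol and formic acid into the assay, but evaporation removes nearly all of both, and our vehicle controls cover the remainder. A C18 cleanup would go further, at the cost of discarding polar material that belongs in a whole-extract figure.

Apple phenolics can quench fluorescence, but we separate the product by HPLC and run enzyme-free blanks, so that should not mislead us. Browning could alter the inhibitors themselves, although acidic 80% methanol suppresses polyphenol oxidase and leaves much of the protein in the pellet. Sugars will survive drying, yet even ten milligrams of dry flesh per millilitre supplies under one percent sugar, which is unlikely to trouble the enzyme.

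Malic acid also survives drying, and our vehicle contains none. At a few percent of dry weight, it would contribute roughly two to four millimolar at that same dose, with two protons per molecule. Depending on buffer strength, that could lower the pH by a tenth to several tenths of a unit, and further at higher doses. Monoamine oxidase A slows as the pH drops below 7.4, so acidity would register as inhibition. Apples also consume malate during cold storage, which means stored fruit could appear less inhibitory with no change in their actual inhibitors. How large that risk is depends on where the IC50 falls, but it tracks the very comparison we are making.

We will therefore evaporate a measured portion of supernatant with little heat, take up the entire residue in assay buffer with a small, vehicle-matched amount of DMSO, and adjust each stock to pH 7.4 before making it up to a known dry-weight equivalent. Our one check will be the pH of the complete reaction at the highest dose. We can then be reasonably sure that an IC50 shift reflects inhibitory activity.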